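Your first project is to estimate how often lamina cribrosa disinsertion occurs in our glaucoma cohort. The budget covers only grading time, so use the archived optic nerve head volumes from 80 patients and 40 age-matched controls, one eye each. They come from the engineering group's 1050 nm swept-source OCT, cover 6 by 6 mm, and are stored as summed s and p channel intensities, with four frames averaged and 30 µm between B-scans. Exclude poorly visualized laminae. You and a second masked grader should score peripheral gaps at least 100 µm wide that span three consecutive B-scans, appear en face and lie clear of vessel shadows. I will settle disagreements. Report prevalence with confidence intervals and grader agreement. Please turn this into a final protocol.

My first concern is whether a dark patch at the laminar edge really means missing tissue. The surrounding sclera is birefringent, and on a single polarization channel it could produce dark bands resembling disinsertion. These volumes sum the s and p intensities, though, so signal that rotates out of one channel is retained in the other. I see little reason to request reprocessing.

The sampling also fits the lesion. Three consecutive B-scans cover 60 to 90 µm, so a gap 100 µm across should usually meet the rule, although borderline ones will sometimes be missed. Speckle grains are around 20 µm and are softened by four-frame averaging, making a persistent false gap five times that size unlikely. Normal pores can approach the threshold, but the peripheral location, en face confirmation and control eyes give us reasonable protection. Vessel shadows are wide enough to fool us and are already excluded.

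Even at 1050 nm, some insertion will be hidden beneath the rim and sclera, probably more in controls with their thicker rims. That could lower our estimate and exaggerate the group difference. It limits the claim to visible disinsertion, but extra grading cannot recover signal that was never recorded, and our main aim is prevalence in the patients.

Precision is likely to be the larger constraint. If 20% of 80 patients are affected, the interval will be about nine points either way, or ten if we lose a quarter to exclusions. One or two disputed eyes will move the estimate much less than that, and using one eye each keeps the observations independent.

We will go ahead as written. Both masked graders will score the adequately visualized volumes using the stated gap criteria, and I will settle disagreements. The report will give each group's gradable denominator, the prevalence of OCT-visible disinsertion with 95% confidence intervals, and grader agreement before adjudication.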